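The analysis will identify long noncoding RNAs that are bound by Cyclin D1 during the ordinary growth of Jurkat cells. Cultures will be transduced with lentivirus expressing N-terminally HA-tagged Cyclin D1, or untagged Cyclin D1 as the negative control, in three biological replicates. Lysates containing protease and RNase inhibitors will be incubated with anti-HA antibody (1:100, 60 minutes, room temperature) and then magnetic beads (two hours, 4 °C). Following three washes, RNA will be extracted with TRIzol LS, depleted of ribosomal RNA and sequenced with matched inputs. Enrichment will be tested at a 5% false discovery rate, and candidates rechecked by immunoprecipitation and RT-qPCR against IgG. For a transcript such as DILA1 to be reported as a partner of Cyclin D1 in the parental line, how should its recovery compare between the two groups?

Anti-HA captures Cyclin D1 only from the tagged cultures, so the untagged cultures measure background recovery on antibody and beads. Overexpression in both groups balances its effects on RNA abundance, but all specifically recovered RNA still comes from tagged, overproduced protein. An association created by the tag or by excess protein would pass this comparison, and would also pass a repeat anti-HA pull-down against IgG.

That matters here because Jurkat cells rely largely on Cyclin D3 and make little Cyclin D1. Lentiviral expression could therefore drive binding that scarcely occurs during ordinary growth. We will first check that parental cells contain detectable Cyclin D1, then perform the validation in those cells using an antibody that does not recognize D2 or D3.

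DILA1 should show reproducibly greater input-normalized recovery from tagged than untagged cultures at the 5% false discovery rate, but that makes it only a candidate. It will be reported as a partner in the parental line only if it is also enriched over IgG with endogenous Cyclin D1.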